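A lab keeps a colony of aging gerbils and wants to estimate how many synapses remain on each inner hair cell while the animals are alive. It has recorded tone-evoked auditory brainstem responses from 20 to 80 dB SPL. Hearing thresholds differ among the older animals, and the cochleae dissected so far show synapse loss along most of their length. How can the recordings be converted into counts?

Wave 1 sums synchronous firing in auditory nerve fibers, each driven by one synapse. Its amplitude is therefore roughly the synapse count times the average contribution per fiber. Inverting this suggests a line, fitted to histology at the matching frequency:

synapses = b0 + b1 × amplitude.

Outer hair cells also affect each fiber's contribution, which tempts people to suppress their influence by using 80 dB SPL. But loud tones recruit distant cochlear regions, and missing fibers may matter more for softer sounds. The mechanism is uncertain, yet in mice with widespread loss, amplitude at 60 dB SPL predicts counts better than either amplitude at 80 or growth slopes, even when thresholds vary.

Start with 60, adding averages if the poorest ears give unclear peaks. Since this choice rests on one mouse strain, test it in gerbils with fresh coefficients. Compare 60, 70, and 80 by root-mean-square error in repeated ten-fold cross-validation, holding out whole animals and choosing the level within training folds. The model should beat both the mean count and otoacoustic emissions alone.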